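A plant pathologist who gets the expected band from species-specific primers will assume that the culture is Verticillium dahliae. Yet another fungus, similar in appearance and living on the same crops, can give that band too. Nobody knows why, and routine controls don't expose it. An identifying test can admit neighbors that its name never mentions.

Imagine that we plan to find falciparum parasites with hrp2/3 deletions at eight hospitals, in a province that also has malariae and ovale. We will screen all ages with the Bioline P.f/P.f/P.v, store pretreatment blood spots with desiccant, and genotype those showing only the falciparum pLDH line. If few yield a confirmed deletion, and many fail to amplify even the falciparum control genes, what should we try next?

Before blaming the extraction, notice that our line, like the pathologist's band, is the only evidence of identity. Malariae and ovale share our host, just as the two fungi share a crop. The chemistry differs, but the inference fails in the same way: our "failed" samples may contain no falciparum, and calling them suspected deletions would exaggerate the problem.

Indeed, this line alone appears to be the commonest result for both species, probably through shared pLDH epitopes. Findings differ from one laboratory to another, so test that explanation. Recode the samples as "malaria positive, species unresolved", removing even a provisional falciparum label. Run four-species PCR on the spots, pursue deletions only in confirmed falciparum, and recall ovale patients to assess relapse prevention.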